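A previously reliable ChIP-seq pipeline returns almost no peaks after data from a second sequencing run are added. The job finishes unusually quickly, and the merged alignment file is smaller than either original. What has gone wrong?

Most likely the merge failed or was cut short, and the pipeline carried on with a partial file. A merged BAM should be roughly the sum of its inputs, so the reads were probably lost before peak calling.

Run samtools quickcheck and samtools flagstat on both originals and the merged file, then samtools idxstats if it will index. Compare read counts, since compression differences can make file sizes misleading. The possibilities, likeliest first, are these:

- The merge was interrupted by a full disk, a memory or time limit, or a corrupt input. Look for a missing end-of-file marker, reads that stop partway through the chromosomes, or an error in the log. Fix the limit or replace the bad file, and delete the partial output so the pipeline doesn't reuse it.
- The command picked up the wrong files or overwrote something. The merged file will be valid but have the wrong count, and its @PG header lines should show what was run. In the traditional samtools merge syntax the first filename is the output, so check that both originals are intact.
- A filter bundled with the merge discarded most reads. For example, requiring proper pairs removes a single-end run entirely. Count reads after each step to find the drop. Losing only the new run wouldn't explain a file smaller than the old one, so look for a setting that changed for both.
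- The runs used different references or sort orders. Compare the @HD and @SQ header lines, particularly chromosome names and lengths, and realign or re-sort as needed.

To recover, coordinate-sort both BAMs, merge them by hand to a new filename, and confirm that the count equals the sum. Mark duplicates after merging if both runs came from the same library, then index and call peaks. If peaks are still missing, call each run separately to check for a mislabelled sample or swapped ChIP and input.

Adding set -euo pipefail and a read-count check will stop this failing silently again.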